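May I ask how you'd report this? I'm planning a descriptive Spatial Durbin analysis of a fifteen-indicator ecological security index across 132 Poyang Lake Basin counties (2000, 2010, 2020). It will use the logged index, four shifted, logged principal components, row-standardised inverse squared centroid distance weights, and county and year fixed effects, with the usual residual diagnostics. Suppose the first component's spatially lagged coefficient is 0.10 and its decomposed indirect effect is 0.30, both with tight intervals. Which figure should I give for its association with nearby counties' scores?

Give the indirect effect, 0.30, with its interval. The 0.10 is only one model coefficient, whereas the decomposition includes propagation through neighbours' scores. A 1% higher shifted component score in one county is associated, on average, with roughly 0.30% higher index values summed across all other counties.

Could straight-line weights have created that pattern? Inverse squared distance favours close counties, which are largely the ones sharing borders, and weights alone don't make unrelated values correlate. Another sensible matrix might shift the magnitude, but is unlikely to reverse it, and you aren't claiming transmission along rivers. I'd state the weights and report 0.30 as the average cumulative indirect association.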